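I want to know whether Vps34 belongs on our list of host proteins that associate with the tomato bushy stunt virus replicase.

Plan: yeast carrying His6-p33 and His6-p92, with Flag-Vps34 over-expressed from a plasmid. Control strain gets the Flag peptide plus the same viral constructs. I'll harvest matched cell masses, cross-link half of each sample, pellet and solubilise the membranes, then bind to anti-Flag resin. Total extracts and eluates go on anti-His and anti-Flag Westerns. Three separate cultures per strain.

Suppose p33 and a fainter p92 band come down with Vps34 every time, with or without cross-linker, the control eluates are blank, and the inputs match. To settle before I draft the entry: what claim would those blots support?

Let's begin with what affinity purification assumes. It works most simply on soluble proteins, where each complex floats separately and coming down together implies a physical connection. Here p33 and p92 are membrane proteins, so we rely on detergent to create that condition. If sizeable membrane fragments survived, Vps34 could bring down mere neighbours, and the Flag peptide control would not reveal it. To explain the whole result, though, such fragments would have to survive solubilisation, clarification and washing while retaining Vps34, a peripheral protein, even without cross-linker. With an ordinary cleared detergent extract, that is the less likely reading. Probing the eluates for an unrelated membrane protein would check it cheaply.

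Next we should consider over-expression. Extra Vps34 can populate a weak interaction, and some of it will lack its usual partners. But to make the entry wrong, abundance would have to create the association outright, rather than make it easier to detect. Nothing here points that way, and recovery without cross-linker shows that the complex is stable enough to survive purification. We should state the expression conditions, since we can't infer how much associates at native levels.

The remaining observations fit together. Blank controls with matched inputs exclude the viral proteins simply sticking to the resin, and the untreated samples exclude a cross-linking artefact. A fainter p92 band is expected because p92 is normally much less abundant than p33.

So we can put Vps34 on the list, with an entry such as: "Over-expressed Flag-Vps34 reproducibly and specifically co-purifies with the TBSV replication proteins p33 and p92 from solubilised yeast membranes, with or without cross-linking." That supports physical association, either direct or through partners, with p92 possibly carried by p33. Direct binding and a role in replication would be separate claims.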